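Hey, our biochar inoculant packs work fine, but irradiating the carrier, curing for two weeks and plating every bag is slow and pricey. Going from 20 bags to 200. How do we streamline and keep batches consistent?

The biggest saving is to stop plating every bag and test by lot. Make each lot from one biochar batch and one culture, then plate five to ten bags spanning the filling run, plus two uninoculated carrier bags. That catches batch failures, though it can miss an occasional bad bag, so check the broth's purity before dosing.

Prefill and seal the bags, and irradiate several runs' worth together to spread the minimum charge. Inject culture with a calibrated pump and sterile tubing, reseal and knead. If you have a large autoclave, an hour at 121°C on two successive days in polypropylene filter bags may be cheaper, but compare sterility and shelf life before switching.

To shorten curing, count bags at days 0, 3, 7 and 14 over three lots. If counts plateau by day seven and hold up equally well in storage, cure for a week. Otherwise, stagger batches so that curing only costs shelf space.

For consistency, fix particle size, pH, moisture, culture age and dose at your current values, and start each run from frozen stock. Set a release limit, typically at least 10^8 CFU per gram, and keep a few bags for testing at expiry. Weighing every bag catches missed doses cheaply. I'd run 50 before going to 200, changing one step at a time.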